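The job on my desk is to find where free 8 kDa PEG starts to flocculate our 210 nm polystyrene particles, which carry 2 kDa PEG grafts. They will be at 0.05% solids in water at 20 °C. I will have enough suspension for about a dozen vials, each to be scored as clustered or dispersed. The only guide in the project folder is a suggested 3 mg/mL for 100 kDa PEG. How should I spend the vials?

My instinct is to step up gently from 3 mg/mL, but that could use every vial without producing a floc. PEG in the 2–8 kDa range appears to take something like 40–50 times the long-chain mass, which points to 120–150 mg/mL. There is no established onset for 8 kDa itself, so I want lower points too.

Five vials will get 0, 15, 40, 80 and 150 mg/mL. A 300 mg/mL stock mixed 1:1 with particles at 0.1% solids reaches the top dose, and diluted stock gives the others. Three vials will get 100 kDa PEG at 1, 3 and 6 mg/mL, so that I can interpret a negative series.

I'll keep them at 20 °C for up to two weeks and check both sediment and microscope images, since unsettled clusters still count. Any flocs get diluted below onset to see that they come apart.

That leaves four vials. If only the long chains flocculate, I'll use them to try up to 300 mg/mL from a stronger stock. If the short chains work, I'll place them around the lowest dose that clusters.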